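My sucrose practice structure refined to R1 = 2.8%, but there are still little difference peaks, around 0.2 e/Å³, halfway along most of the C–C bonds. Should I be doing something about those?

No, those peaks are a good sign. You are seeing the electrons in the bonds. A standard refinement treats every atom as a sphere, so the density that builds up between bonded atoms is left over in the difference map. Peaks of around 0.2 e/Å³ at the midpoints of C–C bonds are typical of good data, and they show up because your noise is low enough to reveal them.

Leave them unassigned, and don't cut the resolution to try to shrink them. If you write this up, just say that the largest residual peaks lie on covalent bonds.

To finish, check that the hydroxyl hydrogens make sensible hydrogen bonds, update the weighting scheme, refine to convergence and run checkCIF. In future organic structures, the peaks to investigate are those standing well above the rest, especially beside an elongated ellipsoid or about 0.9 Å from an oxygen or nitrogen that could be missing a hydrogen.

Since this is for practice, you could also try Hirshfeld atom refinement on a copy, using NoSpherA2 in Olex2. It uses aspherical scattering factors, so the peaks should largely disappear, R1 should fall, and the bonds to hydrogen should lengthen towards their neutron values.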